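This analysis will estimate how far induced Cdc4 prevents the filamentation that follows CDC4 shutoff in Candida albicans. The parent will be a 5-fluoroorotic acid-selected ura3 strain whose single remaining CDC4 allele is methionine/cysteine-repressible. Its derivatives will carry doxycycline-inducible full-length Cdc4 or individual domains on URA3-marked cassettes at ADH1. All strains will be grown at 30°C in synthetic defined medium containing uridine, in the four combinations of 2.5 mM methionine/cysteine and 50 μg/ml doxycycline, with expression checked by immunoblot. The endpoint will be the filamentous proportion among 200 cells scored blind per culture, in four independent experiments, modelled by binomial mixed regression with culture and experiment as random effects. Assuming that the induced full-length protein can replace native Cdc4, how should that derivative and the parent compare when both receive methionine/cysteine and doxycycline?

The mismatch worth considering first is that your parent is ura3 while the derivatives carry URA3, since pyrimidine limitation can alter Candida growth and filamentation. Uridine supplementation largely removes that difference. A typical 50 to 80 μg/ml supplies roughly 0.2 to 0.3 mM, against a rough demand of 0.05 mM per optical density unit of growth. It should therefore last through exponential growth, although it could run short in dense cultures. To mimic rescue, the marker would also have to suppress most of the strong filamentation caused by Cdc4 loss, whereas restoring URA3 generally favours filamentation. Your derivative given methionine/cysteine without doxycycline tests this directly, because it has the marker with little induced protein.

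I also considered whether repression could fade or outpace induction. Cells need very roughly 0.05 to 0.1 mM sulfur amino acids per optical density unit, so 2.5 mM leaves ample margin at moderate density. Doxycycline at 50 μg/ml is a normal inducing dose for Candida, and induced protein should appear within a few hours. Native Cdc4 must decline before cells begin several hours of elongated growth, so simultaneous addition should leave at most a short gap. That might produce a few elongated cells, but it is unlikely to conceal rescue.

With both additions, you should find a substantially lower filamentous proportion in the full-length derivative than in the parent. The parent should become largely filamentous because doxycycline supplies it with no replacement Cdc4, while the derivative should remain mostly budding yeast, near or somewhat above its unrepressed baseline. Your model should give an odds ratio for filamentation well below one for derivative versus parent. The plan stands, and the derivative's own comparison with and without doxycycline under repression will confirm that induction accounts for the difference.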